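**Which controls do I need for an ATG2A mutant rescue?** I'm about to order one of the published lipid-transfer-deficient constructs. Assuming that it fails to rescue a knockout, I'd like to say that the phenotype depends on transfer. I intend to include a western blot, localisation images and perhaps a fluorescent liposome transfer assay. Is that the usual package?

**Best answer:** Add a direct comparison of membrane tethering with wild type. Expect those constructs to be defective at tethering in vitro too. That's lab experience, and it hasn't been established inside cells, so find out how your own protein behaves. Nothing in your package measures it, and a poor tether can give a low transfer signal for that very reason.

You can do it on the transfer plate. Put purified mutant and wild type side by side at a few concentrations bracketing 250 nM, and read absorbance at 405 nm along with NBD dequenching. Include buffer in place of protein, plus protein without liposomes to catch aggregates.

If tethering is fine and transfer is gone, your claim is supported, provided the blot and images look normal. If both are down, inspect your prep, then rerun both proteins with 100 nM WIPI4 or His-tagged LC3B and see whether tethering comes back. If it doesn't, or you can't do the assay, write: "These results fit a requirement for lipid transfer but do not exclude impaired membrane tethering."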